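When you pattern spin-cast Nafion by liftoff, the usual choice is a standard 1–2 µm photoresist, already thicker than the dry film, because much deeper openings seem likely to trap liquid and leave uneven films or rims. In practice, very thick resist, roughly 15–20 µm, helps Nafion pattern and lift off properly, although the evidence is anecdotal.

One guess at the reason is that deep wells isolate each Nafion pad as the solvent evaporates. Another is that thick resist simply survives the 2-propanol in the dispersion better. Thick resist makes sense either way, so pattern your openings in about 15–20 µm of AZ 4620 by default. You can tell it is working if the resist pattern is intact after coating and liftoff leaves complete, separate pads with clean gaps between them.

For the coating itself, a workable place to start is to dilute Nafion to 0.83% with 2-propanol, spin at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes. This gives films about 60–420 nm thick, and the process produces working glucose fuel cells. Confirm that your film has the thickness you need and stays attached through liftoff.

This approach works for plain and carbon-nanotube-loaded Nafion on silicon dioxide with platinum features, at millimeter scale and larger. Whether it carries over to other resists, more concentrated dispersions, other polymers or pads nearly as narrow as the resist is tall isn't established, so try those on a test piece first. Standard thin resist is still right for ordinary liftoff of thin evaporated metal.

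If pads tear or come away, inspect a coated sample before stripping to see whether Nafion bridges the resist walls. If it does, the first thing to try is depositing less Nafion, though the benefit of that remedy isn't established.

Let cost decide. If thick resist is easy to add to your process, simply use it. If it would require substantial process development or sacrifice resolution you need, first run the same Nafion recipe on test pieces with about 2, 7 and 15–20 µm of resist, ideally from one resist family. Inspect the resist after coating, and count torn, missing or bridged pads after liftoff. If the thin pattern dissolves, try a solvent-resistant resist. Use thinner resist if it performs equally well, and keep the thick resist if it does better.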